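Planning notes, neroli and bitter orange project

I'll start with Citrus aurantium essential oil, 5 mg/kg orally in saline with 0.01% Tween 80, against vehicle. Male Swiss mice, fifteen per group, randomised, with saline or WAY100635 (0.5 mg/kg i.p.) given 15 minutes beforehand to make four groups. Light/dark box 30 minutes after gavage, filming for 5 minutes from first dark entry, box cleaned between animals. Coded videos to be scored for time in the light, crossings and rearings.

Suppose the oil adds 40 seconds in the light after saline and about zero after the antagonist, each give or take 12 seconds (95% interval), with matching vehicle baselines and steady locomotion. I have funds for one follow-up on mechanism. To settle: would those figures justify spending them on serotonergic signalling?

The inference rests on WAY100635 being selective, so I should ask whether it would cancel any anxiolytic in this box. To do that, it would most plausibly have to make the mice anxious, sedate them or otherwise restrict their movement. Those effects should also appear in mice given antagonist plus vehicle, yet their baseline matches the saline group and locomotion is steady. WAY100635 is a silent 5-HT1A antagonist, and 0.5 mg/kg is a conventional blocking dose. A general veto on anxiolysis that leaves baseline behaviour untouched is too speculative to redirect the money.

The comparison that matters is the difference between the two oil effects. That is about 40 seconds, with a 95% interval of roughly plus or minus 17 seconds after combining the two independent uncertainties. The antagonist therefore removes roughly 23 to 57 seconds of the response, comfortably more than zero. Randomisation and coded scoring give me further reason to trust it.

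Yes, those figures would justify a serotonergic follow-up. They suggest that the oil's effect requires 5-HT1A signalling, which could mean either direct receptor activation or an upstream change in serotonin release. I will spend the funds on separating those possibilities, by testing whether the oil still works after serotonin depletion with p-chlorophenylalanine. Loss of the effect would point to a need for endogenous serotonin, while persistence would favour action at postsynaptic receptors.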